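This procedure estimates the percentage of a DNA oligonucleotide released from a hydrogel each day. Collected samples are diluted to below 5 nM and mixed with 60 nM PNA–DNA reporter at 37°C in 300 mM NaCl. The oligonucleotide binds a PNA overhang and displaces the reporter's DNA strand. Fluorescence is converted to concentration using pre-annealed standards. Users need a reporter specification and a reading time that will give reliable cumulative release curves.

1. Specify a ten-base PNA overhang. Unlike all-DNA displacement, this reaction does not reach full speed at six bases, and even ten bring it only near 10⁵ M⁻¹s⁻¹.
2. Allow about 45 minutes initially. With excess reporter R, the completed fraction is 1 − exp(−kRt). At 60 nM, 90% takes roughly 6 minutes at 10⁵ M⁻¹s⁻¹ and 21 minutes at 3 × 10⁴ M⁻¹s⁻¹. A one-minute reading, reasonable by all-DNA rules, would capture a third of the signal or less. Against fully reacted standards, the gel would appear to retain DNA that it had released.
3. Time each new reporter, because these rates are approximate and depend on sequence and labels. Follow pure oligonucleotide every 30 seconds for at least an hour, and compare with its annealed standard, since slow curves can look complete.
4. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)]. Check that doubling R doubles k_obs, which supports using k = k_obs/R.
5. Read samples after 4.6/(kR), when the reaction is 99% complete. Only then convert to amounts and sum them, since early readings bias every day's total downward.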